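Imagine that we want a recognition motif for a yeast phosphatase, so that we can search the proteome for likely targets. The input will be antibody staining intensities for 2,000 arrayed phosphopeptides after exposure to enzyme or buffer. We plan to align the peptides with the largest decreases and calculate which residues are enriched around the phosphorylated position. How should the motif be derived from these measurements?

Work backward from the motif. Enrichment is a residue's frequency at one position among the selected peptides, divided by its frequency there across the library. It describes whatever caused those peptides to be selected.

Selection depends on loss, L = 1 − (treated signal / buffer signal), and the signal comes from bound antibody. High L can therefore reflect either dephosphorylation or poorer staining. If a fraction q of hits are real substrates, a residue's observed frequency is q × (frequency in substrates) + (1 − q) × (frequency in false hits). The enzyme-versus-buffer comparison does not supply q, so the motif could partly describe untouched peptides. Nor should we assume q is near one, since tentative evidence from XopH suggests that a phosphatase mutant without activity may yield hits.

The input must therefore be established first. Run duplicate slides for buffer, enzyme and equally concentrated catalytic mutant, applying one threshold, such as L ≥ 0.7, even between buffer slides. Investigate control hits or mismatched duplicates before continuing. Then test the candidates in solution by HPLC, beside a known substrate and a random non-hit. Build the motif for the proteome search from the peptides that form product.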